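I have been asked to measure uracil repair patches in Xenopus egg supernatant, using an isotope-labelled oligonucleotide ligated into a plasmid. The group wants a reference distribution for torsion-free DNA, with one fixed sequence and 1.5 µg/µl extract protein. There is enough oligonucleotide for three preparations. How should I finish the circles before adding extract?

Building a substrate also fixes its physical state, and that can shape what enzymes do with it. Ligated circles are relaxed, and in this extract, with a GC-rich downstream sequence, they give hardly any patches beyond 2 nt, although supercoiled circles give plenty. That misleads when the relaxed result is made to stand for other DNA, or for everything the extract can do.

But torsion-free DNA is exactly what I have been asked about, so ligation delivers the right material. I will remove unsealed molecules with exonuclease, purify the circles and use them as they are, at about 150 nM. I will report the distribution as that of relaxed DNA, with its sequence and extract concentration.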